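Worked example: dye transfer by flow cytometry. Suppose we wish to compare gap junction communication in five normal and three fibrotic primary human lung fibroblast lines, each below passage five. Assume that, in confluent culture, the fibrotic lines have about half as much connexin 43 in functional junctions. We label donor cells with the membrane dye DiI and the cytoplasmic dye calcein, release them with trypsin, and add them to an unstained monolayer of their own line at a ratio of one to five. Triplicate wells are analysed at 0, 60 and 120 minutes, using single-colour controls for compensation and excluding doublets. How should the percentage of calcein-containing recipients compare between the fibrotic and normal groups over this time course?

Let's start with what this assay needs. It was established in adherent, connexin-expressing cultures, and relies on cells that cleave and retain calcein, reattach after trypsin, and build new junctions quickly. Early-passage lung fibroblasts do all three, and connexin 43 passes calcein. Our donors must form fresh contacts, but they draw on the same connexin supply, and onward spread uses the monolayer's existing junctions.

Could attachment differ between groups? To erase a twofold coupling deficit, fibrotic donors would need a large advantage, very roughly twice as many productive contacts. Both kinds settle by gravity onto a confluent layer and adhere readily, so we would expect at most a modest early shift.

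Could the percentage saturate? With five recipients per donor, good coupling might eventually label nearly everyone. That would narrow the late gap, but hiding it throughout would require even the fibrotic lines to plateau within an hour, which is unlikely given the time needed to attach and dock.

So we expect both groups to start near zero and rise, with fibrotic lines rising more slowly and showing fewer calcein-positive, DiI-negative recipients at 60 and probably 120 minutes. The percentage need not be exactly half, because it counts cells crossing a fluorescence threshold.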